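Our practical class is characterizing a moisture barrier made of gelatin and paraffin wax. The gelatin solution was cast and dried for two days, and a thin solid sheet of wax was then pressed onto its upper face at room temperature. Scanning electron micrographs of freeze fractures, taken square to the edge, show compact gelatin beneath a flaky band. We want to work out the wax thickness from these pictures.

Fracture contrast comes mainly from relief, so assigning composition requires knowing where the wax could travel. In a slowly drying emulsion, it can reach both faces unnoticed, which calls for stained sections and surface checks. Here, solid wax met dry gelatin and could not redistribute. The flaky upper band is therefore the applied sheet.

Viewed squarely, a band spanning n pixels at s micrometers per pixel has thickness t = ns. Measure several positions on independently prepared films, average within each film, and report the mean and spread across films.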